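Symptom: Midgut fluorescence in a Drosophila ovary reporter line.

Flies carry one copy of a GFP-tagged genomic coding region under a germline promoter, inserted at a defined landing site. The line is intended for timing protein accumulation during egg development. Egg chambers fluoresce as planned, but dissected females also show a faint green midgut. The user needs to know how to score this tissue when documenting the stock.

Possible causes: The gut may be autofluorescent, or it may express the reporter. The promoter alone cannot settle this, since retained introns can carry enhancers. Single-copy germline transgenes in C. elegans can be expressed in the intestine, possibly through intronic GATA-factor sites. That mechanism is unconfirmed, and flies need their own check.

Test first: Image untagged females of the same age and diet with identical settings, including a long exposure. Subtract their mean midgut intensity from the reporter's, and compare the remainder with the spread among controls. Score a clear excess as probable expression if it is specific to the GFP channel and recurs in independent insertions.

Trace the source: List all retained native DNA and scan both intron strands for sites of gut transcription factors, treating matches only as leads. Look for reporter RNA in the midgut, then compare a version lacking native introns at the same landing site. If signal remains, examine the promoter, untranslated regions and landing site.

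Remedy: For ovary-only expression, try cDNA with synthetic introns and repeat the imaging.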